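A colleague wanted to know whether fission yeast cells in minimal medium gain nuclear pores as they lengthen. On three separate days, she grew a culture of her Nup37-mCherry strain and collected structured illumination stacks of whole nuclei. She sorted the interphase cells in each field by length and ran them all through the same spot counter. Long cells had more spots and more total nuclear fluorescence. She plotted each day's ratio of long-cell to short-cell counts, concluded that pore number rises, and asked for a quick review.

Her conclusion stands. Counts can mislead when groups are labeled through different nucleoporins, since each marker has its own baseline regardless of brightness or subcomplex. Here, both length classes came from one Nup37-mCherry culture and shared the same fields, so there is no marker difference to remove. Dividing the mean long-cell count by the same day's mean short-cell count is the appropriate comparison. She should present the three ratios with their mean and spread, and state which tag she used. No calibration against another marker is needed.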